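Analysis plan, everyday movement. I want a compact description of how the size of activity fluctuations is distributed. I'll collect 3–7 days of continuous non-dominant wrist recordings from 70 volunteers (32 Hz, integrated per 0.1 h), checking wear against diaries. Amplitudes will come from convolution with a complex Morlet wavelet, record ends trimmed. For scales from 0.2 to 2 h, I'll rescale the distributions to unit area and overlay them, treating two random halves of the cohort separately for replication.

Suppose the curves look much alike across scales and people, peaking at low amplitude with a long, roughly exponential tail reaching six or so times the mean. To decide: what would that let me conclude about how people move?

My first question is whether the wavelet could make that tail itself. The convolution is linear, so stationary Gaussian noise would give approximately Rayleigh amplitudes, exceeding six times their mean less than once in a trillion observations. An exponential tail gets there roughly once in 400. A 0.2 h period sits at my sampling limit, which can distort and broaden that particular curve, but this cannot explain the same tail at 1 or 2 h. The tail therefore belongs to the recordings.

Next I wonder how much mechanism I can read into it. Pooling sleep, sitting and vigorous activity mixes small and large variances, which could readily produce this shape. That is still a real feature of movement, so it leaves my description intact, but the overlay would not identify a particular control process.

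I could conclude that everyday wrist activity is intermittent, with mostly small fluctuations and occasional large ones, and that one rescaled distribution with a roughly exponential tail describes it across these people and timescales. Agreement between the cohort halves would support that compact description. I would lean least on the 0.2 h curve and report the scaling factors too, since rescaling removes differences in absolute size.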